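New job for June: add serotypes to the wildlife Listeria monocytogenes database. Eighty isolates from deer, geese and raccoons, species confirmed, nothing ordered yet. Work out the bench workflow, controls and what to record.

I'll use the Doumith multiplex PCR and enter the results as PCR serogroups, with sequencing for IIb and unresolved isolates. Wildlife collections can be rich in lineage III and atypical strains that this scheme misassigns, so I'll first get a quote for sequencing all 80. If affordable, that is the better choice, as it adds lineage and clonal complex. True serotypes would need full O and H agglutination at a reference laboratory.

For PCR, I need five primer pairs, hot-start multiplex mix for 200 reactions, BHI agar, filter tips, agarose, stain and a 100 bp ladder. I'll request 1/2a, 1/2b, 1/2c and 4b reference strains now, since they may take longest to arrive.

Working at BSL-2, with anyone pregnant or immunocompromised referred to occupational health first, I'll streak for single colonies at 37 °C. I'll boil a colony in 100 µL of water for 10 minutes, spin, and use 2 µL per 25 µL reaction. Starting primer concentrations are 1 µM for lmo0737, ORF2819 and ORF2110, 1.5 µM for lmo1118 and 0.2 µM for prs. After enzyme activation, I'll run 35 cycles of 94 °C for 30 seconds, 53 °C for 75 seconds and 72 °C for 75 seconds, finish with 7 minutes at 72 °C, and use a 2% gel. Every run gets all four references, an extraction blank and a no-template control, starting with a pilot of eight isolates.

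Every valid isolate result needs prs at 370 bp. IIa adds 691, IIc adds 691 and 906, IIb adds 471, and IVb adds 471 and 597. IVb with 691 is IVb-v1, and prs alone is group L. I'll repeat failures with diluted lysate, and sequence group L, reproducibly odd patterns and a few from each ordinary group.

I'll also sequence every IIb. The same bands come from the 4b clone ST782, which lacks ORF2110, and from 1/2a strains that lost lmo0737 and gained ORF2819, so controls and repeats can't catch them. I'll infer serotype by core-genome clustering with known references, since the software's serogroup call just reads the same markers.

I'll record isolate and animal IDs, host, site, collection date, each band, serogroup, method, run date, reagent lots, control results and gel image. Serotype, its supporting method and lineage get separate fields, so nobody mistakes an inference for a measurement. Any unchecked IIb goes in as "PCR profile IIb, serotype unconfirmed".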